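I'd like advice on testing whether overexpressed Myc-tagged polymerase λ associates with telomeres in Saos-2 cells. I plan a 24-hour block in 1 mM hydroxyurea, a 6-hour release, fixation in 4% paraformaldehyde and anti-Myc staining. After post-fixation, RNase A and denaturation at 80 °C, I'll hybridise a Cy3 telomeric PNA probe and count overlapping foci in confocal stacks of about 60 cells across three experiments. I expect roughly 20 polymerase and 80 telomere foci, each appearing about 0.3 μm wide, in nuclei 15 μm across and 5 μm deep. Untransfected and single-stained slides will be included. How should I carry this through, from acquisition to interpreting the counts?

Chance overlap is worth sizing first. Your nucleus holds roughly 600 μm³, and counting centres within 0.3 μm gives roughly 0.3 accidental pairs per nucleus, or nearer one with axial blur. Projection would raise that to two or three, so chance is manageable if you stay in three dimensions.

Telomere FISH also assumes that each spot is a chromosome end. Saos-2 uses ALT, so some spots will be clusters or extrachromosomal repeats, often in PML bodies. That still counts as telomeric DNA, but it limits how precisely you can name the site.

Acquire channels sequentially, without saturation, at roughly 70 nm pixels and 0.2 μm steps. Check registration with beads, and set thresholds from your untransfected and single-stained slides. Segment in 3D, fix the distance criterion beforehand, and record the fraction of polymerase foci touching a telomeric focus. Compare each nucleus with randomised positions in its own volume, excluding nucleoli and retaining measured spot sizes, then summarise by experiment. Against a background of roughly 2–5%, a consistent three or more overlaps per nucleus would support association of overexpressed polymerase λ with telomeric DNA after hydroxyurea release. Add PML staining if you want to identify the compartment.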